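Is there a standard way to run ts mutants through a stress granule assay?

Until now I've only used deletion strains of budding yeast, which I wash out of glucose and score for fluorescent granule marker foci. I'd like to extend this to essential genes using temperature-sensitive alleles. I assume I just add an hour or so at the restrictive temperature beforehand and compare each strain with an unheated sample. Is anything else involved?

Yes, the length of the warm step matters a great deal. Spending an hour at 37°C can dampen granule formation by itself, so your comparison could implicate genes that have no role in it.

Start with about 10 minutes, transferring the cells into medium that is already at 37°C so they warm immediately. Follow with 10 minutes in warm glucose-free medium and score promptly. Include wild type, and give every strain fed and unheated controls. Take starved minus fed as the response, then look for a genotype-by-temperature interaction, meaning that heating costs the mutant clearly more than it costs wild type.

Treat that schedule as a starting point, since it comes from a single lab. Put wild type through the entire procedure with several holds between zero and an hour, and reject any that noticeably lower its response. When its granules are scarce, back off the heat. Waiting longer without glucose risks missing the peak and overlooking slow assemblers.

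A brief shift won't disable every allele. For apparent negatives, try 33°C for an hour, or a repressible promoter with roughly 2.5 hours of doxycycline, and verify that the protein or its activity is gone.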